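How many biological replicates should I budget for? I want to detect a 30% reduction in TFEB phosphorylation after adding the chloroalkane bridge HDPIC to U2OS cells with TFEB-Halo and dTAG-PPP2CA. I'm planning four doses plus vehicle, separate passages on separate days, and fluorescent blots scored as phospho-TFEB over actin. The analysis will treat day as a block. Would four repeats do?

Best answer: Before counting repeats, look at what the score contains. It is the amount of a protein multiplied by the fraction modified, and your treatment could move either. Replication reduces scatter but cannot separate two effects folded into one number. If TFEB itself declines, more repeats will just make you more confident of dephosphorylation that you haven't measured.

And with your pairing it does decline. Increasing HDPIC depletes TFEB-Halo without any detectable shift, even when the recruited phosphatase is catalytically dead. An effect of covalent labelling on stability has been suggested but not demonstrated. The same PPP2CA dephosphorylates TFEB quickly across a non-covalent bromoTAG-dTAG bridge, so the recruiting system has to be qualified for your target before a power calculation means anything.

Spend your first blots on that. Move TFEB to bromoTAG and pilot BDPIC, with doses spanning 100 nM, for two hours. Use active, H118Q and dTAG-only lines adjusted to similar expression. Record two numbers per lane: the whole TFEB smear over actin, and phospho-TFEB over total TFEB. Once the second falls only where compound and active enzyme are both present, estimate its day-to-day variation, and use that to calculate how many repeats a 30% change requires.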